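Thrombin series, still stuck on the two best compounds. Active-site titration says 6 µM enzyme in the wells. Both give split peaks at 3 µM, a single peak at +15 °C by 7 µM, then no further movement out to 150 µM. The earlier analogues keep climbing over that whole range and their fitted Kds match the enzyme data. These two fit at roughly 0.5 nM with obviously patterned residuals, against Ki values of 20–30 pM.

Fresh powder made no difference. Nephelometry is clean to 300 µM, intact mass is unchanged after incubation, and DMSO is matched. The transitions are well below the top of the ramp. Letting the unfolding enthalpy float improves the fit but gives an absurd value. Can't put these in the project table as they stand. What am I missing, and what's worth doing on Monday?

Most likely these two dissociate too slowly for your equilibrium model. The split peaks are expected: 3 µM compound occupies half of your 6 µM enzyme, so free and bound thrombin melt separately. The plateau is the real clue, because at equilibrium Tm keeps rising beyond saturation, as your earlier analogues show. The fit reads the same shift at higher free ligand as weaker binding, which could explain your twentyfold gap. Floating the enthalpy just hides the mismatch.

First refit with the enthalpies and heat capacity fixed, anchoring the model at the ligand-free Tm and the first saturated point, 7 µM. Plot the remaining plateau without fitting it. This remedy is empirical and needs validating for thrombin.

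On Monday, run both compounds and one earlier analogue at 0, 1.5, 3, 4.5, 6, 7, 9, 12, 30 and 150 µM, at 0.5 and 2 °C/min. Expect the peaks to trade area until about 6 µM. A plateau that rises with ramp rate supports kinetic control. If it stays put, consider binding to a partly unfolded state, which also caps the shift and invalidates the fit. Repeat at a pH that weakens binding, using unfolding parameters and Ki measured there. Anchored Kds should match Ki within about twofold at both pH values, calculated at the enzyme assay's temperature.

For independent evidence, do a jump dilution: preincubate enzyme with a slight excess of inhibitor, dilute into fluorogenic substrate to below Ki if signal allows, and follow recovery for the off-rate. Single-cycle SPR is the fallback.

In the table, use the Ki values, provided they came from a tight-binding (Morrison) fit and don't fall with longer preincubation. Add the anchored Kds as labeled estimates if they pass. Otherwise, enter "ΔTm +15 °C, stoichiometric binding, Kd not determined."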